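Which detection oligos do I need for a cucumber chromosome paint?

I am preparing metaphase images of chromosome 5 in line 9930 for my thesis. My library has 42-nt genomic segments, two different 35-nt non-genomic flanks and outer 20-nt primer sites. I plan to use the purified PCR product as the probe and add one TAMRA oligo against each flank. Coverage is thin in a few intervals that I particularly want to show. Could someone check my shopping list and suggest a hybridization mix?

Your probe is a PCR product, so it has two strands, and its two flanks offer four distinct binding sequences. Your list covers only two. Add the reverse complement of each secondary you were going to buy.

On this chromosome, in this line and with TAMRA, four secondaries paint more brightly than two and reveal more detail where coverage is sparse. Putting complementary oligos in one tube looks wrong, and they do anneal in solution, but not enough to cancel the gain. The flanks remain accessible after hybridization, and the added pair brings more dye to the target. The painting is comparable to that of single-stranded probes with two secondaries, so two extra oligos spare you the strand preparation.

1. Amplify the library with unlabelled outer primers.
2. Reamplify with TAMRA-labelled 20-nt flank primers and column-purify. Leave the product double-stranded.
3. Order each flank as a 33-mer, omitting the 2 nt nearest the genomic segment, and order the reverse complement of each 33-mer. Have all four labelled with TAMRA at both ends.
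4. Premix the four as a 10 μM working solution.
5. Combine 10 μL deionized formamide, 2 μL 2× SSC, 1 μL probe, 1 μL secondary mix and 4 μL 50% dextran sulphate. The SSC really is 2×, although conventional mixes use 20× stock here.
6. Denature everything together and apply it to your prepared slides.
7. Hybridize overnight at 37 °C, wash as usual and image.

Any stretch with no probe oligos will stay dark, because the secondaries have nothing to bind there. Your thinly covered intervals are where the extra signal is most useful, so change the order from two dual-labelled secondaries to four and put them all in with the probe.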